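Does identical treatment make a test fair? Consider Pseudomonas bacteria, which indole can protect from an antibiotic. Mutations can move the protective dose up or down, possibly by altering a balance between defence and stress. Testing only the parent strain's dose can therefore make a dispensable gene look essential.

Or consider converting human cells into dopamine neurons. Glial progenitors respond poorly in a recipe also used for fibroblasts, but well in a different medium without the chemical cocktail, perhaps because they need less help. Each time, a borrowed condition makes a capable candidate look deficient.

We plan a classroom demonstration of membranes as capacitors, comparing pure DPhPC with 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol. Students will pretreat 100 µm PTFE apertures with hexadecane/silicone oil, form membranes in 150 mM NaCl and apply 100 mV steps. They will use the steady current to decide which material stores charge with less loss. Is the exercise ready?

Here again, candidates with potentially different needs get one recipe, so their scores will partly measure how well it fits them.

- The familiar candidate, like the parent strain or fibroblast, is DPhPC.
- The newcomer, like the mutant or glial cell, is the hybrid.
- The borrowed condition, like the dose or medium, is the oil.
- The likely false verdict is that polymer necessarily makes a lossy capacitor.

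The exercise needs one change. For reasons not established, this hybrid is reported to leak with hexadecane/silicone oil, yet seal with hexadecane alone. The evidence is only qualitative. Unlike the two cell types, however, these membranes need no separate recipes, since DPhPC accepts both pretreatments.

Issue chambers and films free of silicone residue, and give every bench 4% v/v hexadecane in pentane. Students should apply one drop, wait two minutes and form their membranes. After five to ten minutes, they should check capacitance for an oil plug and look for less than 10 pA of leak at 100 mV.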